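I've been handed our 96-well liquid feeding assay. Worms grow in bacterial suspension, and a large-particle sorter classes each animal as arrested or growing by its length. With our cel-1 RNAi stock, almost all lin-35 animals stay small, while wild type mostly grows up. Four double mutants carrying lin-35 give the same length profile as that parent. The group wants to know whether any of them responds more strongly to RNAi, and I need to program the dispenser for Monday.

These counts arise from individual worms either arresting or growing on, probably according to whether knockdown passes a threshold. Since wild type mostly escapes, lin-35 may be only just past it. Replacing a third of the food with vector bacteria could remove almost all its arrest. The dispenser's usual twofold series could therefore jump the whole transition in its first step and fill the remaining columns with healthy worms.

Here is what I'll do.

1. I'll match the densities of the RNAi and empty-vector suspensions and keep total food constant.

2. I'll dispense 100%, 85%, 75%, 67% and 50% RNAi, calculated as RNAi volume over total volume. Each milliliter needs 1,000, 850, 750, 670 or 500 µL of RNAi suspension, with vector making up the rest. This spacing matters most.

3. I'll titrate on lin-35, the more sensitive parent, adding a double if wells allow.

4. I'll take the strongest mixture leaving roughly 5–20% arrested. I'm only looking for an increase, so I don't need a midpoint.

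5. If arrest collapses between neighboring columns, I'll try the weaker mixture on the doubles or test between them. I'll go below 50% only if arrest stays high there.

6. I'll run each double beside both singles from the same mixtures, with vector-only wells for all. I'll hold them at 20 °C, since heat alone can arrest lin-35 larvae. If everything reads near zero or near 100%, I'll adjust the dose.

7. I'll confirm with an inherently weak clone such as myo-2. Exceeding both singles suggests separate pathways only if both alleles are null.

Evidence for such a sharp drop is thin, and liquid culture may shift the window, so the pilot has to come first.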